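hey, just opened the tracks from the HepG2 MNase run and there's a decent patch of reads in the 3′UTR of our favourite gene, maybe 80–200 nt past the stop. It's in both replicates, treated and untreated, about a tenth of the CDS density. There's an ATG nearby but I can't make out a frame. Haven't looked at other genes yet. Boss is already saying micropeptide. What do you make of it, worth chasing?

It's worth an afternoon, but my bet is a protected RNA fragment rather than a micropeptide. MNase leaves plenty of RNA shielded by proteins or structure, and that would reproduce nicely across replicates and treatments. The missing frame tells you little, because MNase cuts too raggedly to give good periodicity.

I'd consider these, in order:

- Protein binding or structure usually gives one or two sharp stacks with lengths unlike your CDS footprints. Compare length distributions and overlay the ENCODE HepG2 eCLIP tracks.
- Mild MNase digestion, especially in high salt, can preserve ribosome-associated 3′UTR fragments that needn't reflect translation. This varies between labs, so check your buffer and look for shortish reads continuing past downstream stops in many genes.
- Mismapping or an overlapping RNA is easy to exclude. Keep only unique reads on the correct strand, check repeat and small RNA annotations, and look for a step in RNA-seq coverage suggesting another transcript.
- A translated downstream ORF should give normal footprint lengths, with coverage starting around the ATG and ending at its first in-frame stop.
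- Readthrough or an alternative coding isoform is less likely. Readthrough should fill the gap from the main stop, while an isoform should have supporting splice junctions.

Start with the read lengths, then calculate 3′UTR to CDS density for a few hundred well-expressed genes. If many approach a tenth, you have library background. Next time, try lower salt or heavier digestion on split lysate, since these fragments tend to be digested more readily than CDS footprints. A tighter size selection or monosome purification may also help.

If yours stands out, look at public RNase I profiles in GWIPS-viz or Trips-Viz for periodicity, and harringtonine or lactimidomycin data for a peak on that ATG. Conservation of the reading frame would help too, though its absence wouldn't exclude translation. If nothing public covers it, run your own RNase I libraries with and without harringtonine.

Should it survive all that, tag the ORF at its C terminus within the full transcript and compare it with an ATG mutant. Use HiBiT, since tiny peptides are easily lost on westerns. For now, I'd tell your boss that the signal is reproducible and you're checking whether it comes from translating ribosomes.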